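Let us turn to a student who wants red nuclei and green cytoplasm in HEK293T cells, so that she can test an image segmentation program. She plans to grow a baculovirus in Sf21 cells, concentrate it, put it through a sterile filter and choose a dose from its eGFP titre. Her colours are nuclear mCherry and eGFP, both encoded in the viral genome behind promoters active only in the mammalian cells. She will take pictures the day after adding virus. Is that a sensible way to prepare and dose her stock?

Yes, it is. You may hesitate on hearing baculovirus, mCherry and a final filter together, so let us recall when that combination causes trouble. If the insect cells make soluble mCherry, the virus picks some up passively and carries it into mammalian cells as finished protein. Filtering a concentrate of that virus severely reduces protein delivery, although the reporter-gene titre hardly moves. The titre misleads in that case because it measures gene delivery and the experiment depends on something else.

Now ask where our student's mCherry is made. Its promoter works only in the mammalian cells. The Sf21 cells supply no red protein for the particles to carry, and every fluorescent molecule in her pictures will be made by the HEK293T cells from delivered DNA. Gene delivery is all she needs. It largely survives filtration, and it is exactly what her titre measures.

So she follows the ordinary routine. She spins the culture at 4,000 × g for 10 minutes to remove cells and debris, and passes the supernatant through 0.45 µm PVDF. She pellets the virus at 80,000 × g for 90 minutes. For every 35–38 mL she has spun, she takes up the pellet in 1 mL of ice-cold sterile PBS at pH 7.4. Then she puts that concentrate through her sterile filter, just as she intended.

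Next she adds a dilution series of the finished stock to HEK293T cells, counts the green cells by flow cytometry at 24 hours, and calculates the titre from dilutions that have not saturated the culture. Because the same genome carries both genes, that number is a sound guide to dosing for both colours.

She should keep the final filter, dose her imaging dishes by eGFP titre, and photograph them the following day.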